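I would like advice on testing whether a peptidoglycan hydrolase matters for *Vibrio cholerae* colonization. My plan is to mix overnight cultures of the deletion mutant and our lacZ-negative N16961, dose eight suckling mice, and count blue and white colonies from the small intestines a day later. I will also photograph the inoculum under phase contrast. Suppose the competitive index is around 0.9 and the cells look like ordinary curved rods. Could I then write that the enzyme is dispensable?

That sentence could dismiss an enzyme that growing cells badly need in the host. A *V. cholerae* envelope mutant can keep pace in suckling mice when taken from an overnight culture, yet trail wild type about 50-fold when taken during growth. Your photographs would not protect you, because cells that grow long, wide and branched can look normal in stationary phase.

Keep your eight mice for the overnight cultures, diluted 1:1,000, and request eight more. For those, grow each strain separately in LB at 37°C to an OD600 of 0.2 to 0.3, then dilute 1:100. Take your pictures from these cultures too. Prepare a 1:1 mixture for each phase, plate it to learn its actual starting ratio, and gavage 50 μl per pup.

At 24 hours, divide each intestine's blue-to-white ratio by that of the mixture the pup received. Give a geometric mean for each group and compare them by Mann-Whitney U test. A clearly lower exponential-phase index reveals a defect that the overnight dose concealed. Book sixteen mice, and reserve "dispensable" for an index near 1 in both groups.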